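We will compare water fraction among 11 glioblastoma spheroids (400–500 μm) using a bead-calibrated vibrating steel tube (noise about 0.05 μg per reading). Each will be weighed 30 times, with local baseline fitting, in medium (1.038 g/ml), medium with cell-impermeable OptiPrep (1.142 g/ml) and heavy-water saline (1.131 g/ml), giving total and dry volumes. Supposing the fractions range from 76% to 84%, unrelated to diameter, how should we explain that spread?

I would first check whether noise could produce that spread. A 450 μm spheroid occupies about 48 nl. Thirty readings reduce the noise to roughly 0.01 μg, and density contrasts near 0.1 g/ml give each volume to about 0.13 nl. That means roughly 0.3 to 0.6 percentage points in water fraction across your sizes, far below an eight-point range. Local baseline fitting limits drift, and calibration errors are shared.

The fluids also act on the spheroids. Adding OptiPrep can lower osmolality, and heavy-water saline can disturb ion pumping, so either could alter cell volume. With brief, consistent exposures, I would expect mainly a common offset of perhaps a few points. Explaining your range would take volume responses differing by tens of percent between spheroids, which is unlikely.

Penetration could also vary. However, heavy water should exchange within roughly a minute or two, and incomplete exchange should track diameter, which your values do not. Iodixanol can enter open intercellular spaces, so your fraction describes the volume that excludes it.

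I would therefore report the spread as mostly real variation between spheroids, with dry material occupying 16% to 24% of that volume. Differences in cell hydration, composition or enclosed fluid are plausible causes, although these weighings cannot distinguish them.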